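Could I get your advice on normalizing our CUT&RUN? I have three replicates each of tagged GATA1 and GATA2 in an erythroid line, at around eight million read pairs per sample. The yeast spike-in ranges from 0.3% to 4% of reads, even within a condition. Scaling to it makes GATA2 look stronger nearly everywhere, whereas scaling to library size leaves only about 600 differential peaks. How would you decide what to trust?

I'd trust the library-size result provisionally. A thirteenfold spike-in range, with large swings within conditions, suggests variation in spike addition, cell number or bead recovery. At 0.3% you still have about 24,000 yeast pairs, so counting noise isn't the explanation. However, library scaling hides global shifts, so your 600 peaks represent relative differences.

Plot yeast fraction for each sample against factor, batch, library yield and fraction of reads in peaks. If one or two GATA2 samples with little yeast drive the effect, or spike scaling worsens replicate agreement, set the spike-in aside. If all three GATA2 samples separate from all three GATA1 samples, a global difference remains possible, and an anti-tag western will show whether expression could explain it.

For the main analysis, run DESeq2 on raw fragment counts in a consensus peak set, then repeat with normalization factors from 10 kb background bins. Put most weight on peaks that hold up both ways, and check them for GATA motifs and low signal in your negative control. Your depth is usually adequate for this.

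If overall occupancy matters to your conclusion, repeat with equal counted cells processed together and spike-in added from one stop buffer master mix, aiming for about 1% of reads. Adding a fixed proportion of fly cells at the start, with an antibody that recognizes their chromatin, also controls for handling losses.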